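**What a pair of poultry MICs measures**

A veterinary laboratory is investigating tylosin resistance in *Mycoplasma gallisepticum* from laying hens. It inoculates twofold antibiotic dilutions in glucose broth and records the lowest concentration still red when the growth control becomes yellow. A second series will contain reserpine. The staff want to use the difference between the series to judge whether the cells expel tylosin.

Use a reserpine concentration shown to leave antibiotic-free growth unchanged. The reason follows from a simple model.

A well turns when accumulated acid passes a threshold T. Let A be the control's acid output at reading, and f(c) the fraction remaining at antibiotic concentration c. The MIC is the lowest c satisfying A × f(c) < T.

Pump blockade changes f to a new function, h. If reserpine also reduces growth, it introduces a factor g below one, giving A × g × h(c) < T. The MIC can now fall even when h equals f. The ratio of untreated to treated MIC therefore reflects altered drug response cleanly only when g is approximately one.

That condition varies by species. The 20 µg/mL used for *M. hominis* inhibits *M. hyopneumoniae*, where narrow evidence supports 5 µg/mL as sparing growth while permitting shifts of several hundredfold.

For the poultry isolates, compare solvent-matched cultures at 0, 5, 10 and 20 µg/mL, and lower if needed. Select the highest dose with undelayed color change and matching daily colony counts over four days. A reproducible ratio of four or more then supports efflux.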